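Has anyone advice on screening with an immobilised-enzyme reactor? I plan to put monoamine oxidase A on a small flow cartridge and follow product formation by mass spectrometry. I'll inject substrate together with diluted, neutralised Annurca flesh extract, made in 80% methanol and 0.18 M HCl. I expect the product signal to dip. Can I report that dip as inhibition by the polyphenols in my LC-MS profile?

First run the extract on a Coomassie-stained gel against a known mass of protein, and separate any protein before assigning the dip. Use reducing 15% SDS-PAGE with the equivalent of 20–35 mg of flesh, and expect a band at about 33 kDa.

Your preparation contains thaumatin-like protein, which a small-molecule LC-MS profile will miss. The fraction it occupies inhibits MAO-A at low micromolar concentrations in cell-free assays. The protein is the probable inhibitor, with bound or co-eluting polyphenols still a possibility. Your cartridge may respond differently, but a dip alone cannot identify its cause.

Pass part of the batch through Superdex 75, collecting the late polyphenol pools as well as the earlier protein. Verify that the pools lack the band and measure phenolic recovery. Inject crude extract, protein fraction and recombined pools in one session. Use matched buffer blanks, since salts affect ionisation, and let activity return to baseline between injections.

If removal changes nothing once recovery is allowed for, protein contributes little. A smaller dip calls for protease treatment and phenolic analysis of the protein fraction before blaming protein. Report the dip from the recombined pools as your polyphenol-fraction result.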